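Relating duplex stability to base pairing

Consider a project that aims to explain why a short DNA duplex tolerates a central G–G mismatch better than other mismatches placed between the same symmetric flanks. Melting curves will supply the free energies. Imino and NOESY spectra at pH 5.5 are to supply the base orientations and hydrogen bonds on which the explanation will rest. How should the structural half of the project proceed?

Examine line shapes before counting bonds. Such a mismatch can show two upfield iminos together with broadened aromatic and NOESY peaks. Taken at face value, these suggest two anti guanines with both iminos bonded. The pair is more probably Hoogsteen, alternating between syn–anti and anti–syn, with one imino bonded and the other facing solvent. The energetic argument could thus be built on the wrong pair.

Where peaks are broad, collect imino and aromatic spectra at several temperatures well below the melting transition. Acquire a short-mixing NOESY where H8 is narrowest. An H1′–H8 NOE distinctly stronger than those of Watson–Crick guanines establishes a syn population.

Lines that stay broad decide nothing. The first thing to try next is substituting N1-methylguanosine for one mismatched guanine and looking for the downfield C8 of a syn base. The methyl may itself impose syn, so overlay the imino spectra of both duplexes. The substituted base necessarily loses its imino, but the others should barely move.

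Base the stability argument on the geometry that passes these checks, and take the free energies from unmodified DNA.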